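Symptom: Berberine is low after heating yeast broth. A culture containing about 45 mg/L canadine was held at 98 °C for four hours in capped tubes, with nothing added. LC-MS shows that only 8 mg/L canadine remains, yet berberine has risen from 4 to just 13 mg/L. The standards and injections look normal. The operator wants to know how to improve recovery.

The heating probably ended too soon. Canadine vanishes at the first oxidation step, and partly oxidized forms appear to turn into berberine much more slowly. Continuing to about 36 hours can give roughly four times the product.

Heat replicate capped aliquots at 98 °C and assay them at 0, 4, 12, 24, 36 and 48 hours. Stop when berberine holds steady, within replicate error, over many hours. Only then count the deficit as loss. Calculate molar yield as (final berberine − starting berberine)/starting canadine. It varies by broth, from about a third to 80%.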